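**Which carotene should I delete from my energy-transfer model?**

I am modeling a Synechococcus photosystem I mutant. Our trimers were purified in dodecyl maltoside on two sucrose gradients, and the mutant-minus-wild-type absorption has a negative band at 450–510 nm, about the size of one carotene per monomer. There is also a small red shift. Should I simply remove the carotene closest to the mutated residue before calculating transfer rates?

Keep every carotene until you know that one is missing. Surplus loose carotenoid in the wild type can survive two gradients and produce that band. HPLC would count it along with the integral pigment.

Measure both samples against matched blanks at an absorbance near 0.8 at 680 nm. Dilute them twofold in your sucrose-free buffer with 0.05% dodecyl maltoside, and run parallel 10–30% sucrose gradients in swinging buckets at 240,000 × g for 12 hours. Collect the trimers and remeasure. Normalize each baseline-corrected spectrum to its 550–750 nm area, multiply by chlorophylls per monomer (equal for a pure shift), and compare the mutant-minus-wild-type curves from both stages.

If the blue band vanishes and the red shift remains, model the shift with all integral carotenes present. A shrinking band needs another gradient, while a changing red signal suggests damage or free chlorophyll. Experience with this test is limited, so look for a plateau. Delete a carotene only if the band persists beyond wild-type variation and pigment analysis of repurified material or a structure agrees.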